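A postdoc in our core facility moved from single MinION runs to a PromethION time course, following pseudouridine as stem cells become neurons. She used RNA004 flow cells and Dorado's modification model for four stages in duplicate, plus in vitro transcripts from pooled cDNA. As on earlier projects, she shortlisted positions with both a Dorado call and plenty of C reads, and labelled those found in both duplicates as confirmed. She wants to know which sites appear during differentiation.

The larger instrument gives her more reads, but the chemistry still determines what those reads show. Pseudouridine was commonly misread as C on RNA002. RNA004 basecalling mostly removes this error, so a site could go from unmodified to fully modified during differentiation and never enter her shortlist. Extra depth cannot restore the signature.

Our review asks her to return to the unfiltered calls and remove the mismatch condition. C reads should also stay out of the modified tally, as variants and misalignment can produce them.

After masking the line's genomic variants, she should require 20 valid reads per site in each sample being compared. A valid read matches the reference and is classified as modified or canonical. Next she should extract the reference 9-mer centred on the site, because the pore model spans nine bases. Her in vitro transcripts, run through the same model and thresholds, supply that 9-mer's false-positive rate. The score is then:

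adjusted occupancy = modified reads / valid reads − false-positive rate.

She should retain sites reaching 20% at any stage, rank them, and compare their scores across stages. To test that cutoff, she can multiply the binomial probability of background alone passing it by the number of positions screened, remembering that this ignores systematic error.

Sites with sparse coverage, low-complexity surroundings or another putative modification within five bases should be labelled uncertain. Those with abundant mismatch but little Dorado signal need separate testing.

The word "confirmed" must go, since duplicates share the caller's biases. High confidence needs independent evidence, such as chemical mapping at the same stage, although absence from a map does not disprove a site.

Support for this approach comes from a few fully modified contexts, and other groups' results vary. She should check her main sites with matched modified and unmodified oligonucleotides, including mixtures, and recalibrate whenever the model changes.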